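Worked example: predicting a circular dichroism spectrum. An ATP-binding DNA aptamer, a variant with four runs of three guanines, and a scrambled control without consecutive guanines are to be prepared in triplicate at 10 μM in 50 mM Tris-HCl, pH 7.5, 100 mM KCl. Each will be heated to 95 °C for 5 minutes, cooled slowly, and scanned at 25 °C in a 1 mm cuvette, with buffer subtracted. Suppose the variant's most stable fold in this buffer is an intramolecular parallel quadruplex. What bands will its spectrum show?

I picture one strand of the variant going through the preparation. At 95 °C it loses most or all of its earlier structure. The Tris becomes more acidic while hot, but five minutes causes negligible damage, and the pH recovers on cooling. As the temperature falls, the strand meets abundant potassium, and its four guanine runs assemble into three stacked quartets. Transfer to the cuvette leaves its buffer unchanged, so it has no reason to unfold at 25 °C.

Could it become trapped in another fold or join other strands? A substantial antiparallel or hybrid population would add a band near 290 to 295 nm, but slow cooling favours the most stable fold, which here is parallel. Some stacking between parallel quadruplexes is possible at 10 μM, but that would preserve the band pattern.

I also check whether enough light gets through. For roughly 30 nucleotides, I estimate an absorbance near 0.3 at 260 nm in a 1 mm cell, which is comfortable. Tris and chloride interfere mainly below about 210 nm, clear of the diagnostic region.

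I expect a strong positive band at about 260 to 265 nm and a weaker negative band near 240 to 245 nm, with no major peak at 295 nm. Another positive band near 210 nm may be visible if transmission allows. The scrambled control should give a weaker, ordinary DNA spectrum, positive around 275 to 280 nm and negative around 245 to 250 nm.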